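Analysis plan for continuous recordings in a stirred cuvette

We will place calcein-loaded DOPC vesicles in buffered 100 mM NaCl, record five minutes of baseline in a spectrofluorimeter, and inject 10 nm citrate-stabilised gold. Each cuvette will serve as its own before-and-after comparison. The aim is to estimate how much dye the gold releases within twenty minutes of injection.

The primary comparison will be between injections made with and without NaCl. This gold rapidly releases calcein from fluid phosphocholine vesicles when NaCl is present, whereas gold alone and salt alone release almost none. A level baseline followed by a sharp rise therefore shows only that the injection completed the combination.

One vesicle batch will supply four conditions in triplicate: saline with gold, saline with a blank injection, sucrose with gold and sucrose with a blank injection. Both media will contain 3 mM citrate and be matched to the measured internal osmolarity, so that osmotic mismatch cannot account for a difference.

We will record at 494 nm excitation and 514 nm emission, then add 10% (v/v) Triton X-100 and take the maximum after 30 minutes. The blank-injection signal for the same medium will be subtracted from both the twenty-minute reading and the maximum, and their ratio will give fractional release.

We expect substantial release only in saline. We will report the two estimates separately, describing the saline value as the combined effect of gold and NaCl.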